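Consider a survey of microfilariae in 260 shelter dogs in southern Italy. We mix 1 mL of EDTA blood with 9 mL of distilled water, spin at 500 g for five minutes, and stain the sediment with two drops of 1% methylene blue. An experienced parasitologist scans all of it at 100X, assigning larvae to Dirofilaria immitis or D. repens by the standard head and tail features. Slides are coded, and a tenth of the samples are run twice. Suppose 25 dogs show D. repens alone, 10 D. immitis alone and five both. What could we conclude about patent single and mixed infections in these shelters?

We could conclude that both species circulate as patent infections in these dogs, with D. repens about twice as common and mixed infections present in a small minority. Overall, 40 of 260 dogs (15.4%) are microfilaraemic: 9.6% with D. repens alone, 3.8% with D. immitis alone and 1.9% with both. Counting the mixed cases, prevalence is 11.5% for D. repens and 5.8% for D. immitis, and one positive dog in eight carries both.

We might ask whether the five mixed cases are single infections with some larvae misread. That would require the species to be hard to separate, but D. immitis has a tapered head and straight tail, whereas D. repens has a blunt head and often a hooked tail. An experienced reader examining the whole stained sediment can distinguish these, usually with many larvae to compare, and the coded repeats provide a check on consistency. An occasional awkwardly positioned larva is unlikely to change the picture, so we would report the five as mixed patent infections.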